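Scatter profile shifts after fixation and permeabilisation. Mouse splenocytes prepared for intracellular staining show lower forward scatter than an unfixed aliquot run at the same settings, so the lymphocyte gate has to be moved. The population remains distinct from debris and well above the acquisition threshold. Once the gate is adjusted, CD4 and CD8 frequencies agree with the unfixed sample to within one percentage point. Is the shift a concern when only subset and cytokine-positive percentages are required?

No. Lower forward scatter is expected after fixation and permeabilisation, which change cell size and refractive index. Your lymphocytes remain clear of debris and the threshold, and the matching CD4 and CD8 frequencies argue against selective loss.

Set the scatter gate on fixed cells and carry on, keeping it wide enough to include the larger activated cells in stimulated samples. Set cytokine gates using an unstimulated control that has been fixed, permeabilised and stained the same way, and save the template for future runs.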